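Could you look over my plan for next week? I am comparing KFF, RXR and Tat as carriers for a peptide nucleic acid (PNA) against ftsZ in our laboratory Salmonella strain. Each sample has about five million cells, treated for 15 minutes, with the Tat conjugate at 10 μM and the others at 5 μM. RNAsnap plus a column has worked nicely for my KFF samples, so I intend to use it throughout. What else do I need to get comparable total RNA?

Change the lysis first. Success with KFF does not carry over to Tat-PNA, after which RNAsnap's hot formamide can leave 23S and 16S running at distinctly wrong sizes. The column will not rescue them.

1. Include untreated cells and, for every carrier, targeting conjugate, scrambled conjugate and free peptide. Peptide alone would miss this artifact.
2. Stop with RNAprotect Bacteria for 10 minutes, then spin at 21,000 × g for 20 minutes at 4°C.
3. Digest in 100 μL TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature, vortexing three times.
4. Add 350 μL RLT and 675 μL absolute ethanol, and purify on miRNeasy columns.
5. Compare 80 ng per sample on a 6% polyacrylamide, 7 M urea gel stained with SYBR Gold.

Require every conjugate's rRNA to line up with the untreated bands, since experience covers only one strain at low density. If any is displaced, divide that culture between lysis methods with identical columns before concluding anything about ribosomes.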